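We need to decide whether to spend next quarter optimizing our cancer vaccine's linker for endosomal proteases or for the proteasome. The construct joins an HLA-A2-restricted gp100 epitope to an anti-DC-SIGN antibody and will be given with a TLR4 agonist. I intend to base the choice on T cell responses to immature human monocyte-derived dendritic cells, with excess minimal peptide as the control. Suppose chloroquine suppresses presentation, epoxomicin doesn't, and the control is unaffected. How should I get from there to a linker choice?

Establish the route under activating conditions before choosing. In these cells, presentation of a DC-SIGN-targeted antigen can be insensitive to proteasome and cathepsin S inhibitors without LPS, yet sensitive when LPS accompanies it. Immature cells could therefore steer you away from a dependence that your adjuvanted vaccine has.

1. Run the construct with and without 100 ng/ml LPS, added with the antigen. If your formulation uses a different agonist, include that as well.

2. In each state, give vehicle, 0.25 µM epoxomicin, 10 µM MG132 or 5 µM cathepsin S inhibitor for 30 minutes before and throughout a three-hour pulse. Keep your chloroquine and peptide wells.

3. Stain parallel cells for HLA-A2 and viability at matching doses, times and activation states. The three protease inhibitors spare HLA-A2 over three hours at these doses. Chloroquine can lower it without disturbing the peptide control, although the evidence covers only three hours at 25 µM.

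4. Wash, add T cells, and read CD107a/b at 45 minutes and interferon-γ at 16 hours. The early readout can show cathepsin S inhibition more strongly but miss an LPS enhancement that the later one detects.

5. Accept inhibition as a processing effect wherever HLA-A2, viability and peptide responses are preserved. If HLA-A2 drops, it isn't established that the loss weakens presentation, so first try a subsaturating peptide dose matched to the construct's response. If that holds, favor processing and confirm it independently. If it falls too, record drug sensitivity and don't let that drug choose your linker.

Even clean proteasome dependence with LPS would not prove that the construct is exported to the cytosol. That is one possibility, but LPS might instead make proteasome activity or new MHC-I limiting.

Shortlist linkers from the controlled results in activated cells. If both proteasome and cathepsin S inhibitors reduce presentation there, carry both designs into a direct comparison with adjuvant present.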